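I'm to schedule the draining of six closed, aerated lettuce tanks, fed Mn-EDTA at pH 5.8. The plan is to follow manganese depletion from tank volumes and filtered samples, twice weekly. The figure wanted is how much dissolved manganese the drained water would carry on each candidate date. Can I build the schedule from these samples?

This is a measurement by disappearance, which lumps every destination together. That misleads whenever the whole loss is credited to one of them. With manganese in lettuce tanks, over half of what disappears may never turn up in the plants, so calling depletion "uptake" can double the answer.

But does my calculation credit anything to the plants? It doesn't. I need what remains dissolved, and filtered samples measure exactly that. Wherever the rest has gone, my number is the same.

I'll keep the plan, multiply concentration by volume for each tank and date, and choose the draining day from those curves.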